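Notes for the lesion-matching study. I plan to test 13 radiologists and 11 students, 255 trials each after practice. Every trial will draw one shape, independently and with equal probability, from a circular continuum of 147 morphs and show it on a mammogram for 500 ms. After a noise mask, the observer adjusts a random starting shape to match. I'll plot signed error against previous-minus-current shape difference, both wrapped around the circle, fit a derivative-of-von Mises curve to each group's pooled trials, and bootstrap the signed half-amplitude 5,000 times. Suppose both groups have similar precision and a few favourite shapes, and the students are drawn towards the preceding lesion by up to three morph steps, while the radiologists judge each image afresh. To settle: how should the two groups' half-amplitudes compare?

Picture one of your observers partway through the session. She sees a lesion for half a second, holds it through the mask, and turns a random shape until it matches. While she adjusts, her memory may slide towards a favourite shape. If she is a student, it also carries a trace of the preceding lesion, so the pull you want is present when she responds. If she is a radiologist, only the favourites and noise act on her.

Could those favourites mimic attraction, given that the current shape enters both axes of your plot? They would have to push her one way more often when the previous lesion lay on that side. But whichever shape she is viewing, its predecessor is equally likely to lie anywhere around the circle. The wrapped difference is therefore independent of the current shape, and her fixed biases average to the same value at every difference. They add scatter without creating an S-shaped curve.

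The fit could also chase that scatter, particularly if its width is allowed to become very narrow. However, your amplitude is signed, so noise has no preference for attraction. With about 3,000 trials per group and an assumed error spread of ten steps, amplitude uncertainty would be roughly half a step or less, well below a three-step pull.

You should see a larger, positive half-amplitude in the students, approaching three morph steps if that is their typical peak pull. The radiologists' value should lie near zero, with a bootstrap interval that will probably include it. Your design supports that comparison as planned.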